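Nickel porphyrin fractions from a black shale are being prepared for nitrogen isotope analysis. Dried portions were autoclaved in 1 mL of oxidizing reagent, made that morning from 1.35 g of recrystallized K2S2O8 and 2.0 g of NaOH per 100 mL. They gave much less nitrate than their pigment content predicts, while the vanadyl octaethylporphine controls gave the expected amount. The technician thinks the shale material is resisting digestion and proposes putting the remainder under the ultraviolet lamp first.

1. Irradiate the remaining fractions in dichloromethane for six hours, as proposed. Poor recovery can be wrongly blamed on a resistant pigment when the persulfate is only weakly basic, because decomposing 0.05 M persulfate uses up about 0.1 M hydroxide. Here, 2.0 g of NaOH per 100 mL is already 0.5 M, which is enough for nearly complete conversion of the pure vanadyl control without irradiation. Base is not lacking. That performance has not been established for nickel complexes or natural extracts, so the usual pretreatment is appropriate.

2. Use as little solvent as practical, and put an equal volume through the whole procedure as a blank. Solvent carries nitrogen and can supply most of the background.

3. Transfer portions to combusted vials and dry them completely, since leftover solvent adds to the organic load. Allow one mole of pigment for every four moles of nitrate wanted, because each molecule has four nitrogen atoms.

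4. Add about 1 mL of fresh reagent made to the same recipe, cap tightly to prevent losses, and autoclave for 55 minutes at 120°C. The controls give no reason to alter the reagent.

5. Measure nitrate by chemiluminescence. Subtract the blank and divide by four times the moles of pigment to obtain the yield. This shows whether the pretreatment worked. If recovery remains poor, recheck the pigment assay and try a smaller or cleaner portion, since other organic matter also consumes oxidant.

6. Send well-converted digests for denitrifier analysis, and set aside the earlier incomplete ones. Partial conversion can fractionate nitrogen isotopes.

7. Run irradiated standards alongside the samples and compare their δ15N with elemental analyzer values. Aim for agreement within 0.4‰, which checks that the extra handling has introduced no appreciable bias.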